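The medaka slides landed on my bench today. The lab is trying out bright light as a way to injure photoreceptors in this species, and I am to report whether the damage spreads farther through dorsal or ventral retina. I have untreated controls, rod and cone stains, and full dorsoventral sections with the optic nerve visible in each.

I need a dividing line first. In zebrafish, the nerve is ventral enough that splitting there calls central damage dorsal and can reverse the rod answer. I cannot assume it is centered in medaka, so I will check.

I will trace the retinal arc, length L, and divide at L/2. For each subtype, I will locate lesion borders a and b against controls, measuring from the ventral margin. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is the remainder of b − a. Plotting the nerve alongside will show any damage it would misassign.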